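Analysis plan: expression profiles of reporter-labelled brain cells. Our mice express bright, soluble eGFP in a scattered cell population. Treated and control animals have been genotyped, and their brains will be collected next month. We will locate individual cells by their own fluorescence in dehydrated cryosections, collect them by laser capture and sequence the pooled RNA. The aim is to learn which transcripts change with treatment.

Conventional fresh freezing leaves eGFP faint, and the customary remedy, paraformaldehyde, reduces RNA yield and quality. We will therefore preserve unfixed brains with sucrose, which keeps bright cells identifiable through ethanol and xylene.

Each mouse will be perfused with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS. Brains will soak overnight, refrigerated, in 30% sucrose in PBS before freezing in −40 °C isopentane. Because supporting evidence is limited, collection will proceed once a fully dried pilot section shows identifiable cells and an RNA integrity number above 8.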